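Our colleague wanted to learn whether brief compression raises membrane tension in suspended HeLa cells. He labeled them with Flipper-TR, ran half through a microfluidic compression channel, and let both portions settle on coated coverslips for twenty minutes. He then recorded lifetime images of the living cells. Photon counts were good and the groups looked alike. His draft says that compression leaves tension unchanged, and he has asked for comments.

The images describe cells twenty minutes after compression. A tension response can disappear within about ten, so the settling period could have erased it. He should repeat the experiment and fix the cells as they emerge. Although the probe responds reversibly and paraformaldehyde leaves most lipids mobile, cells labeled alive and fixed while stretched can still show an elevated lifetime.

I recommend the following procedure.

1. Label before compression, using 1 µM Flipper-TR at 37 °C for 40 minutes.
2. Have fixative ready beside the device. Fix one aliquot uncompressed, one immediately on exit, and one after ten minutes of recovery. Keep collection short, since cells waiting in the tube are already recovering.
3. Place other labeled cells in full-strength or half-strength PBS, about 274 and 137 mOsm. Fix both while the diluted sample is still swollen, preferably without changing either buffer's strength.
4. Give all five samples 4% paraformaldehyde for 15 minutes at room temperature and two rinses.
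5. Let them settle on poly-L-lysine-coated glass, then image each cell's equatorial membrane, matching the time since fixation across groups.
6. Fit I(t) = A1·exp(−t/τ1) + A2·exp(−t/τ2) and report, per cell, the lifetime carrying most photons, normally the longer. Look through the maps for local high-lifetime patches.

He should read the osmotic pair first, because the approach is only narrowly tested and the fraction of signal surviving is unknown. Unless swollen cells read higher, another null result cannot be interpreted, and he needs faster fixation or live imaging during compression.

If the pair separates, he can look for an immediate rise, perhaps a few tenths of a nanosecond, that fades with recovery, adjusting the recovery interval by a time course. The revised draft should compare only identically fixed groups and call any shift consistent with altered tension. Lipid composition also affects lifetime, and live calibrations cannot supply absolute tensions for these samples.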